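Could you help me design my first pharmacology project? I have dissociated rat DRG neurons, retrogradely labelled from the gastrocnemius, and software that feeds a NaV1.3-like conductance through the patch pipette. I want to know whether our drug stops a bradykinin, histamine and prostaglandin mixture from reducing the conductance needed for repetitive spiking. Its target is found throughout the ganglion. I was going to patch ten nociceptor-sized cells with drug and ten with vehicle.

Switch to neurons above about 30 µm. Small cells include many nociceptors, but they begin close to repetitive spiking and have little distance left to move. In muscle afferents, expect mediators to cut the required conductance by nearly half in larger cells and only marginally in small ones. With small cells you would probably miss even complete protection. That does not mean inflammation leaves them unaffected.

1. Accept cells that spike transiently at baseline and become repetitive with added conductance. Budget for losses, because the clamp becomes unstable before some larger cells convert. Analyse any small cells separately.
2. Hold temperature and virtual channel kinetics constant. Bring the membrane back to −65 mV for every measurement, since the mixture depolarises it.
3. Locate rheobase to within 50 pA with two-second steps. Increase the conductance, rechecking rheobase as you go, until a rheobasic step evokes more than three spikes. This minimum conductance divided by capacitance is g*.
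4. Measure the same cell during the mixture, using its rheobase in that condition. Do not substitute a ramp or a fixed strong step. If the mixture alone makes it repetitive, enter zero and keep it.
5. Compute Δ = g*(before) − g*(during), and compare drug with vehicle using baseline g* as a covariate. A log ratio cannot handle the zeros.
6. Calculate cells per group as 16 × (SD/(fΔ))², where f is the fraction of the shift blocked. This gives 80% power at the 5% level. Planning values of 0.15 nS/pF for Δ and 0.09 for SD call for about 23 cells to detect half block, so ten would reveal only a strong effect.

These expectations come from small samples in one laboratory. Check the shift and its variance in a vehicle pilot, and measure drift without mediators. Judge responsiveness by g* itself, which can fall without a clear change in rheobase or input resistance.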